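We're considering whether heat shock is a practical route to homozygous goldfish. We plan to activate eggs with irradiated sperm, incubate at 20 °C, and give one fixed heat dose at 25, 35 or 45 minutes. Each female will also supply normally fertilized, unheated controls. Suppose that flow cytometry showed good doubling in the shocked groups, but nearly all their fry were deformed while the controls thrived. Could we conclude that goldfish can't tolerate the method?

Poor eggs would be the first explanation most people offered, but thriving controls from the same mothers would dispose of it.

The weak point is drawing a conclusion about a whole period from three moments within it. Where a system changes quickly, its resilience may peak briefly between the moments tested. Finding that the treatment took effect each time offers no reassurance, since its effect and its harm can vary separately.

Your cytometry would show that the genome doubled, and your fry that those three schedules gave poor results. Ten-minute gaps could conceal a much kinder start, so you might abandon a usable method. Exposed recessive alleles could also contribute to the deformities.

My reason for suspicion is zebrafish. At 28 °C, shocks at about 13 and 22 minutes both double the genome, yet health is best with a start near 18, in the two minutes or so between pronuclear fusion and prophase. The cause hasn't been identified, and goldfish may or may not have such a window. Before deciding, fix and stain unheated eggs at your own temperature to see when fusion ends. Shock sibling batches at two-minute steps across that stage, retain your three starts for comparison, and repeat with several females. Count normal fry separately from doubled embryos. If timing is the obstacle, health should improve reproducibly at some of the new starts.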